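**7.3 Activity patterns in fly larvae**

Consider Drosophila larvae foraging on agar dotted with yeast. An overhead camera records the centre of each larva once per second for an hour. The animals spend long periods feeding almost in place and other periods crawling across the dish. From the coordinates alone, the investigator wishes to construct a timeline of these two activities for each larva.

Use a hidden Markov model with Student's t emissions. Under Gaussian emissions, a single lurch or tracking error can outweigh the cost of switching and split a feeding bout, even on a logarithmic scale. Heavy tails limit that frame's influence.

Heading is unreliable in a nearly stationary larva, so flag reversals (v₁·v₂ < 0) instead of measuring turning angle. Compute speed and acceleration, |v₂−v₁|/Δt, adding the velocities at reversals. Apply asinh(value/noise) to both, taking noise from an immobilized larva.

Each state's likelihood is its probability of the observed flag multiplied by |S|^(−1/2)(1+q/5)^(−3.5). Here S is three-fifths of the covariance, and q is the squared Mahalanobis distance from the state mean under S.

Begin with two slightly different copies of a one-state fit. Repeat forward-backward and weighted-moment updates, sharing one covariance and fixing the switching probability at Δt/τ. Release both constraints for one final pass.

Try τ = 86,400 s, or 300 s for quicker changes, and report its effect. These settings come from nematodes, so check labels against video and confirm that time-shuffled data barely switch.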